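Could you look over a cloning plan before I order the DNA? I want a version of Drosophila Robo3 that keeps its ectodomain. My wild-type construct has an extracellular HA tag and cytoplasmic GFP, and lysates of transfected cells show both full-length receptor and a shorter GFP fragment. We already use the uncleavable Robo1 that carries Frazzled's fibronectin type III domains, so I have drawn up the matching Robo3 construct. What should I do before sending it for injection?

Hold the order and locate Robo3's cut first. In cultured cells, that swap leaves Robo3 cleavage unchanged and eliminates detectable binding to RPTP69d, which raises Robo3 surface levels. Weak signaling in your flies could then look like a requirement for shedding. The evidence covers just one chimera and supplies no validated alternative, so this plan is a proposal.

1. Blot lysates and medium for both tags. Size the deglycosylated fragments against truncation standards, or identify the new terminus by mass spectrometry.
2. Make several small deletions or substitutions there, sparing the native fibronectin domains where possible. Be cautious near the membrane, where RPTP69d may bind.
3. At matched expression, calculate fragment/(fragment + full-length) from the GFP blot. Require a clear drop from wild type, with less HA ectodomain in the medium.
4. Confirm co-immunoprecipitation with both Slit and RPTP69d.
5. Divide surface-biotinylated receptor by input, with and without coexpressed RPTP69d. The ratio should rise as it does for wild type.

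Inject only candidates that pass everything, then recheck cleavage in neural tissue.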